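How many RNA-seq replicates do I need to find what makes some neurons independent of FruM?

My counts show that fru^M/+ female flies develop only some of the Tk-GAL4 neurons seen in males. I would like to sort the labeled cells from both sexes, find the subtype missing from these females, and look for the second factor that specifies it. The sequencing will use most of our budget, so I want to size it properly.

Hold off on sequencing, because your counts do not establish that such a subtype exists. The same single fru^M copy that gives a partial cluster over wild type gives females the male number over the fru^4-40 deficiency. Nobody knows why, but you could spend the budget chasing an effect of the other fru chromosome.

Add fru^4-40 to your labeling line, recombining it with insertions on chromosome three as required. Recount with fru^M/fru^4-40 and fru^M/+ females as separate groups. Include females with no fru^M, and males of genotypes +/+, +/fru^4-40 and fru^M/fru^4-40. For a cleaner sort, choose Otd-nls:FLPo, since fru^FLP partly reduces fru function.

Confirm the cells by anti-FruM and morphology, and keep track of dim ones, which a sorter could miss. Test hemibrain counts with ANOVA and Tukey's comparisons, then compare traced projections on a standard brain.

If the missing cells appear, reframe the project around the allele combination. If they remain missing, a second factor such as doublesex is more credible, and you can size the sequencing using deficiency females.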